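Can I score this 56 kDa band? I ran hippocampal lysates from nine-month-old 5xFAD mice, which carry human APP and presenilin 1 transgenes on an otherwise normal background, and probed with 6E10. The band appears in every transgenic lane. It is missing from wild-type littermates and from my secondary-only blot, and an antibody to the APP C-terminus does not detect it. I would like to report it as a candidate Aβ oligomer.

Best answer: Most people would compare with wild-type and secondary-only blots, and that is the right approach here. It can fall short in mice that also express human tau. Limited evidence suggests that mutant human tau mice without human APP can give a 6E10 band near 55 kDa, possibly through cross-reaction, so combined models need a tau-only control. Your mice carry APP and presenilin transgenes but no human tau, so you can skip that lane. Quantify the band, report it as a candidate, and confirm Aβ content with end-specific antibodies as usual.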